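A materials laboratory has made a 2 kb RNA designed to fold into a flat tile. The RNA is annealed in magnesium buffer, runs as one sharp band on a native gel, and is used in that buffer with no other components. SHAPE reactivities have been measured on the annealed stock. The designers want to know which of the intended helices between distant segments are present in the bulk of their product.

SHAPE signals arise because flexible nucleotides are acylated more readily than constrained ones. If conformation k makes up a fraction f(k) of the molecules and gives a nucleotide reactivity r(k), the observed value is approximately R = Σ f(k) × r(k). Abundant conformations therefore dominate the profile.

Folding software converts this into a pairing energy of 2.6 × ln(R + 1) − 0.8 kcal/mol. Setting that to zero gives R = exp(0.8/2.6) − 1, or about 0.36, above which pairing is penalized. It follows that the prediction is pulled toward the majority state of the probed sample.

That pull causes trouble when the pairing of interest belongs to a rare state or requires an absent protein. One then needs additional candidates from an unrestrained fold. This tile, however, is used exactly as probed, and the question concerns its majority state.

The usual procedure therefore applies. Fold the full sequence with SHAPE restraints and no distance limit, calculate pairing probabilities, and compare the helices with the design. Count strongly reactive strands as evidence against an intended helix. Assess any designed pseudoknots separately, since standard folding excludes them.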